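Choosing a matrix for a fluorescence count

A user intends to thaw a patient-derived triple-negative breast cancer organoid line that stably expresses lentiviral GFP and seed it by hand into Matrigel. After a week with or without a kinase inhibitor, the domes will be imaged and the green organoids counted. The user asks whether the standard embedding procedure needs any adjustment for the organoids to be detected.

No adjustment is needed. Dark organoids are to be expected when this tumor type is embedded first and lentivirus is then added to the medium, because solid Matrigel hinders the vector's arrival. That workflow calls for a half-and-half mix of Matrigel and 0.5 wt% alginate microgels. This line, however, already carries GFP, so no vector has to pass through the dome, and the cells will go on expressing their reporter inside it. Microgels would add preparation time without improving labeling. Embed in undiluted Matrigel, apply the inhibitor, and image as usual.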